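Fitting a mortality curve is meant to tell whether a treatment slows aging or lowers baseline risk. I read that this verdict can be highly significant in one cohort and different in the next, probably because the fitted parameters offset each other while husbandry shifts deaths. The overall survival benefit holds up better.

My other reading concerned vaccines ranked by how potently rabbit antibodies inhibit parasites. An identical vaccine can give different potencies in different cohorts, and nobody knows why. Reassaying stored sera just returns the old cohort's answer. Both kinds of precision leave out whatever was never varied.

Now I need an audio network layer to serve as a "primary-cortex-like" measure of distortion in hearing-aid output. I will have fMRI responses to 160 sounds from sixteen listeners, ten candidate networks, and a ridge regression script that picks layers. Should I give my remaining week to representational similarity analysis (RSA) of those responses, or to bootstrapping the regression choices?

My unvaried ingredient would be regression, standing where the cohort stood, and the chosen layer would be my fragile verdict. Regression can silence features that cortex lacks, while RSA holds them against a layer. A tight bootstrap could thus persuade me to build on a layer that is cortex-like by only one definition. I can't predict which way it would move. Unlike those experimenters, I need to change the analysis, since new listeners would probably just agree.

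So RSA gets the week. I'll compute one minus the Pearson correlation between patterns for every sound pair, and pick the layer whose dissimilarities have the highest Spearman correlation with the region's. Then I'll compare the metrics' agreement on depth with each one's agreement between halves of my listeners. I'll call a layer primary-cortex-like only if both select it. Otherwise I'll carry both candidates forward, each labelled with its metric.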